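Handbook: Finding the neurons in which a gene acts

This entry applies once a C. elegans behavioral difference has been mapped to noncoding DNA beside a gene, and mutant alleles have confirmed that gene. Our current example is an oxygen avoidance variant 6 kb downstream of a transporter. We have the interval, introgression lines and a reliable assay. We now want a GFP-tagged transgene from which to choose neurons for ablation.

1. Tag the gene within overlapping fosmids extending roughly 25–40 kb each way. Stopping at the variant can omit distant elements shared by both strains, leaving the relevant neurons unlabeled.
2. Co-inject at about 10 ng/µL each, so the clones can recombine.
3. Confirm rescue of oxygen avoidance against single-fosmid and marker-only controls before choosing neurons. A nonrescuing reporter cannot establish where the gene acts.
4. Trim each end and retest, because these distances derive from one locus and may be excessive.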